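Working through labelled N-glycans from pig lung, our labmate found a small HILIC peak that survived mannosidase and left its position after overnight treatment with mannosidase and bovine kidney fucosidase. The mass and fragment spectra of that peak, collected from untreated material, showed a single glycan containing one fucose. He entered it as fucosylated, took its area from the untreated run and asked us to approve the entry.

Terminal GlcNAc protects a glycan's arm from mannosidase, so trace glucosaminidase in kidney fucosidase can make a fucose-free peak vanish during a long combined digest. That matters when disappearance is the only evidence for fucose. Here, the spectra establish fucose in material that never met either enzyme, and no side activity in a later digest could overturn that. He has also measured abundance in the right run. We approve the entry as written, and the peak counts toward the fucosylated total without further digests.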